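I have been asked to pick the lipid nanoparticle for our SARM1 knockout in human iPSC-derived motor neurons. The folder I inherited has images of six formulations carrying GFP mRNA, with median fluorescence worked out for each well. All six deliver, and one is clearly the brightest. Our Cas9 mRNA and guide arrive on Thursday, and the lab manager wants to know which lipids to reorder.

What do these images measure? They show delivery of one short transcript, while I need a long transcript and a small guide working in the same cell. Changing cargo can reverse the order, so a particle several times brighter could edit less than half as well. How often that happens is unknown, which means I have to check.

I'll reorder small amounts, dim candidates included, and load each with Cas9 mRNA and our guide. I'll treat at least three wells apiece at matched doses, sequence after two weeks, and choose on indels and viability.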